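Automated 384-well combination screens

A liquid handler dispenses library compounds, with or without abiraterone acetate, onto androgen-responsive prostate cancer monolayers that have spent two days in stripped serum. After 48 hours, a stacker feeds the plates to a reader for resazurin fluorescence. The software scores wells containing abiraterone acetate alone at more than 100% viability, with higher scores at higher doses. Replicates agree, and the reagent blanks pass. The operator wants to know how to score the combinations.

The likely cause is increased dye reduction per cell. Screening software equates brightness with cell number, but abiraterone acetate, like enzalutamide, can brighten androgen-deprived monolayers whose DNA and ATP are unchanged or slightly reduced. A partner compound could then remove cells and still leave a score near vehicle. Passing blanks give no protection, because the effect requires cells.

The remedy is to score the screen by DNA content or imaged nuclear counts. Confirm the diagnosis on a validation plate.

1. Establish the linear range in 384-well volumes by varying cell input and development time. Use 3% reagent for two hours as the starting condition. Linearity in untreated cells does not validate treated wells.
2. Dispense vehicle into both complete-serum and stripped-serum cultures. Set the stripped-serum wells as the software's reference, or the drop caused by stripping will be attributed to treatment.
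3. Retain cell-free wells with dye and each treatment, since library compounds may react with resazurin directly.
4. Assign matched wells to fluorescence, DNA and ATP at every dose, for single agents and combinations. Review images for altered morphology.
5. Correct each readout for its blank and divide by the reference. Add a column for R = relative fluorescence / relative DNA, and another for 100 × (R − 1), the percentage by which fluorescence exaggerates DNA-based cell number.
6. Run independent batches. If R remains above one, label the result as elevated reducing activity per unit DNA. Flag growth only when DNA or nuclei increase, and send apparent killers to a dedicated death assay.

Do not apply one correction factor across the screen. The bias depends on drug and dose, and with some agents, such as docetaxel, fluorescence follows DNA well. Support for the anti-androgen effect comes from one laboratory and closely related lines, so let the validation plate determine its size in your format.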